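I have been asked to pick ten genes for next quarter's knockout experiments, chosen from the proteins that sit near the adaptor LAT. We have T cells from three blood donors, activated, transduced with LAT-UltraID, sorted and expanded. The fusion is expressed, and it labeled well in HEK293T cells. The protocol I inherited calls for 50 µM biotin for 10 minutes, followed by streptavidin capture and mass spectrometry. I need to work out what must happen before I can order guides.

Ordinarily I would copy that pulse, but in expanded primary human T cells it can label nothing detectable, leaving me to pick genes from background. I will start at 500 µM biotin for 16 hours, or about 2 hours if we need time resolution. The cells will stay in normal biotin-containing medium, since deprivation can stress them. These values rest on limited evidence, so I will first blot 50 and 500 µM at both times. Before ranking anything, I need signal clearly above the no-added-biotin lane and a pattern unlike that of GFP-UltraID.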